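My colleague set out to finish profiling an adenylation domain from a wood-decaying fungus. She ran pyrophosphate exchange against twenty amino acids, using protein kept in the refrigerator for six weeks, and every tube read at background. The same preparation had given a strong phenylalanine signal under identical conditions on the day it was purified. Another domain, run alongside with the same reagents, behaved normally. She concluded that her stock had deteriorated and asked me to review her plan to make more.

Purify fresh protein and repeat the exchange screen, as she proposes. A flat profile can mislead when a domain activates its substrate but hardly runs backwards, since only the reverse reaction labels ATP. A domain that has never shown exchange therefore deserves hydroxylamine trapping before anyone blames the protein. This preparation, however, has already exchanged with phenylalanine under the same conditions. Its reaction is reversible and the panel contains a substrate. The normal result from the other domain also supports the reagents, leaving deterioration as the sensible explanation.

She can proceed as follows.

1. Express the same construct, since its boundaries have already yielded active enzyme. Assay it promptly after purification.
2. Combine 5 µM enzyme, 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate, 2 mM MgCl₂, 1 mM TCEP and 50 mM Tris at pH 8. Cover the whole panel, with phenylalanine serving as the positive control. Include no-enzyme blanks and a reaction without amino acid.
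3. Incubate for two hours at 25 °C. Stop the reactions, collect the ATP on charcoal, wash away free pyrophosphate and count the bound label.
4. Subtract the blanks and express each result as 100 × net signal / highest net signal. Provisionally choose the strongest substrate that stands clearly above the reaction without amino acid. Measure initial rates if the leaders are close, because endpoints only rank them.
5. Confirm the choice by incubating a construct containing the cognate phosphopantetheinylated thiolation domain with substrate, ATP and magnesium. One attached residue should increase its intact mass by the amino acid mass minus 18.01 Da. Then check that the assignment fits the peptide product.

For future work, she should freeze small aliquots and check that a thawed one retains its phenylalanine signal. Nothing in her results calls for a different screening assay.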